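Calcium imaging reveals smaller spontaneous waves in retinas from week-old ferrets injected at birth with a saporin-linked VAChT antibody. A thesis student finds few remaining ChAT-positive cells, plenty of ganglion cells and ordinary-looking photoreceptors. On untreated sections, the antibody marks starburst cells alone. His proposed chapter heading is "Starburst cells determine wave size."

**1. What could his checks have missed?**
Horizontal cells may be as depleted as starburst cells. Antibody binding after fixation does not establish what dies in a living eye, and he never examined them.

**2. How can he find out?**
He should inspect full-depth sections labeled for calretinin or calbindin, count each class separately, and compare fractional losses, calculated as 1 − (treated density / control density).

**3. Can the heading stand?**
It cannot yet. While horizontal cells are uncounted or substantially reduced, he can claim only that the injection made waves smaller.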